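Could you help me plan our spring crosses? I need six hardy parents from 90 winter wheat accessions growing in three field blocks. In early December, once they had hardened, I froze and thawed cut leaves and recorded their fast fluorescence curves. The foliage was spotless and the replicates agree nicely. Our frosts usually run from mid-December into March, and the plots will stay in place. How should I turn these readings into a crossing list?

Sample the plots again in February, after weeks of frost but before spring growth, and choose parents from that run. Readings from newly hardened leaves usually track survival weakly, however well replicates agree, so your December list could commit years of breeding to the wrong parents. Leaf membranes may need natural freezing before they reflect the whole plant, although that explanation is unproven.

1. Take about ten visibly undamaged leaves per accession across your three blocks, and bag them with ice to start freezing.
2. In darkness, lower them from 0 to −18 °C at 1.5 °C per hour. Hold for four hours, then return to 2 °C at that rate.
3. Dark-adapt for 30 minutes at room temperature. Apply a saturating pulse and export Fo, F300 (300 µs), FJ (2 ms) and Fm.
4. Work out φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).
5. Average four indicators by accession: TRo/CS = φPo × Fo, ETo/CS = φPo × (1 − VJ) × Fo, RC/CSo = φPo × (VJ/Mo) × Fo and RC/CSm = φPo × (VJ/Mo) × Fm. They are more dependable than Fv/Fm.
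6. Correlate each with dissipation, DIo/CS = Fo − TRo/CS. You want four negative coefficients, roughly −0.4 to −0.8. Positive or mixed signs suggest incomplete field acclimation and call for later sampling. This needs no survival records, so try it on your December file too.
7. If that passes, look for positive correlations with ETo/RC = (Mo/VJ)(1 − VJ), usually above 0.7. Their absence warns of heavy field damage, although the ranking may still be useful.
8. Shortlist accessions that are high on all four indicators.

Both checks were worked out after the fact, so put the shortlist through whole-plant freezing and regrowth before settling on your six.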